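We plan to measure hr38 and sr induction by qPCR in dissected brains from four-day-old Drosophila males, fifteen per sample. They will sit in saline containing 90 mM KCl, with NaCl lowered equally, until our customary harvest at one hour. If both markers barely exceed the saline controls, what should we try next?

Most people would suspect osmotic shock, but your NaCl substitution takes care of that. I'd look at the single, customary sampling time, because anything still developing when you measure it will seem small. In cultured mouse cerebellar neurons, for instance, knocking down the channel-associated protein DPP6 can seem ineffective at nine days yet clearly change conductance at two weeks.

Your one-hour harvest risks a similar false verdict, that depolarization failed. That interval suits optogenetic or thermogenetic firing, but KCl induces these genes more slowly, and the reason is unknown. Expect shifts of only about 1.3 cycles for hr38 and 0.6 for sr.

Keep your solution, leave the brains in it for 90 minutes, and lyse at once. Extend the saline controls to match, and add freshly dissected brains. The peak may come later still, so if you have the material, compare 60, 90 and 120 minutes.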